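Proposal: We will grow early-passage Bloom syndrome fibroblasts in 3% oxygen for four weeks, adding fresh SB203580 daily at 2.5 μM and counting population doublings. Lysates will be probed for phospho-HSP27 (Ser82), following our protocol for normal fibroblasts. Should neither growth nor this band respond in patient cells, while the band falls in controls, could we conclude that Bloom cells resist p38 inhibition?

Review: This inference carries an indirect marker from the cells where it was established into a different background. A signal that several enzymes can produce reports on one of them only where the others contribute little, and a healthy control cannot establish that for a patient strain.

Here p38 acts through MK2, which is only one of the kinases able to phosphorylate Ser82. You might therefore claim drug resistance when p38 is blocked and growth simply doesn't benefit. In Rothmund–Thomson fibroblasts, phospho-HSP27 can persist under SB203580 despite successful inhibition, while declining in normal cells. That finding is thinly documented and unexplained, so for Bloom cells it is only a suspicion.

Please settle it at p38's direct substrate. Blot total MK2 from paired vehicle and drug cultures of each strain while they are still cycling, with good separation at 45–50 kDa. The vehicle lane must show a doublet. If its upper, activated band survives treatment, check the drug and dosing before proposing resistance. If only the lower band remains, report that p38 was inhibited, regardless of phospho-HSP27.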